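How much has to go right before a test says yes? Cells engineered to reveal seeds of aggregated α-synuclein, the Parkinson's protein, can stay blank when given mouse brain extracts that contain them. One possibility is that the aggregates grow too slowly to keep up with the dividing cells.

Plant virologists meet a similar difficulty when they search for viruses by sequencing the small RNAs made by a plant's defences. Widely infected samples can look clean, perhaps because those defences are subdued. Each method needs both its quarry and a cooperative process downstream.

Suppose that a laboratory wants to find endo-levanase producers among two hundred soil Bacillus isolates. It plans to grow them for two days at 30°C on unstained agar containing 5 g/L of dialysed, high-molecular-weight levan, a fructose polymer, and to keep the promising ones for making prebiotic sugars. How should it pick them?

Here, too, a molecular event will be judged by a later consequence, and whatever stops short goes uncounted. Cutting levan is the quarry, and the customary clear halo is the counterpart of glowing aggregates or small RNAs. Clearing probably requires extensive digestion, so insisting on it could discard useful isolates.

Levan has a peculiarity that no analogy would predict: cutting it can make agar cloudier. E. coli expressing one endo-levanase forms a broad turbid halo, although the concentrated pure enzyme clears a centre within a turbid rim. Secreting soil bacteria may differ, so run a pilot plate, treating both appearances as candidates. Melt plugs from cloudy, clear and unchanged agar at 100°C, and examine 0.5 µL by thin-layer chromatography. Base the picking rule on which zones contain a ladder of short sugars missing from distant agar.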